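Quantitative PCR is used to tell whether papillomavirus DNA has broken open and joined a human chromosome. A short viral target loses signal when a break interrupts it. Breaks elsewhere leave it intact, so those integrations go uncounted.

The lectin IB4 is used to count microglia, the brain's immune cells. In mixed rat cultures it stains round ones brightly but can leave branched ones lost in the background. Both methods recognise some versions of their target, and both mislead when that subset is reported as the total.

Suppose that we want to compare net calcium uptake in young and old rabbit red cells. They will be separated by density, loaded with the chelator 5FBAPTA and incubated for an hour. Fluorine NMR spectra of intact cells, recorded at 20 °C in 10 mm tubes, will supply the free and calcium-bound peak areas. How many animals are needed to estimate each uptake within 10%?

The calculation treats two signals as a complete inventory. Whenever a substance has a further form that the instrument registers poorly, replicates merely converge on the wrong total. Here the counterpart of the distant break or the branched cell is chelator whose resonance is too broad to see.

In human red cells such a form exists, probably the calcium complex attached to hemoglobin. It merges with the baseline at 20 °C and, on limited evidence, holds about a third of the chelated calcium. Rabbit cells are also rich in hemoglobin, so suspect an underestimate well beyond 10%.

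Settle this with a pilot before choosing animal numbers. Wash the incubated cells in calcium-free saline, freeze and thaw them, and record relaxed spectra of one lysate at 20 and 37 °C. Look in the warmer spectrum for a broad peak near 7.3 ppm, which should grow in cells given calcium and ionophore. If it does, add its area, P, to the bound area, B, and calculate the bound fraction as (B + P)/(F + B + P), where F is free chelator. Base the sample size on the scatter among uptakes measured in these warm lysates.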